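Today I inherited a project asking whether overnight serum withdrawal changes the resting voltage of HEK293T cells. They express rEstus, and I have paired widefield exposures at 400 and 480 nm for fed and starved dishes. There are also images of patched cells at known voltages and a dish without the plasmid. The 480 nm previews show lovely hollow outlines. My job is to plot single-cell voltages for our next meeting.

Those hollow outlines don't prove that the interiors are empty. Internal sensor could light up at 400 nm without sensing surface voltage, pushing my whole-cell estimates positive by differing amounts. Subtracting the plasmid-free dish would remove only background and autofluorescence.

I need thin membrane bands drawn at 480 nm, trimmed wherever they meet internal spots in the other exposure. I'll average those same pixels at both wavelengths, subtract each background, and take F480/F400. The patched cells must get identical treatment before I use their curve to assign millivolts.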